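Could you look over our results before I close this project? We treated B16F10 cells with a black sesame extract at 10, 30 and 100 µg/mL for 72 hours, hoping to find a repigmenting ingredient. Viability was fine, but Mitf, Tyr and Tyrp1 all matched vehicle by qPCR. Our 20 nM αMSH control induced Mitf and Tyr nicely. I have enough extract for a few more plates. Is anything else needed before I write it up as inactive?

Retest the extract together with a dose of αMSH too low to do anything alone. In skin, keratinocytes supply αMSH and other signals, but your monoculture lacks that input, so an extract that amplifies it can look inactive. Your positive control brings its own signal and cannot exclude this.

1. Titrate αMSH from 0.02 to 20 nM. Your priming dose is the highest that leaves transcripts, tyrosinase activity and melanin at baseline. A reasonable first guess is 0.2 nM. Full stimulation could mask the effect.
2. Set up vehicle, priming alone, 20 nM αMSH, and each extract dose with and without priming, matching solvent throughout.
3. Add extract and αMSH together in phenol red-free medium, and harvest RNA at 72 hours.
4. Check that priming alone stays at baseline, and lower the dose if it does not. The positive control should induce Mitf and Tyr, though Tyrp1 may not respond.
5. Calculate 2^(−ΔΔCt), comparing primed extract with priming alone and unprimed extract with vehicle. Test the extract-by-αMSH interaction in a two-way ANOVA on ΔCt.
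6. Confirm dose-dependent hits under priming. Measure L-DOPA oxidation at 475 nm and both cellular and secreted melanin at 405 nm, subtracting extract blanks and normalizing to protein.

For a second model, seed HaCaT keratinocytes, add one-fifth as many B16F10 cells a day later, and treat 12 hours afterwards. Verify that target and reference primers are mouse-specific. This co-culture may be less sensitive than priming.

If the sesame works only with priming, call it a potentiator, without claiming efficacy in human skin. The evidence for this approach is narrow, and dependence on priming is established only for transcripts, so your extract may still prove negative. Until these plates are read, write "no induction alone, potentiation untested".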